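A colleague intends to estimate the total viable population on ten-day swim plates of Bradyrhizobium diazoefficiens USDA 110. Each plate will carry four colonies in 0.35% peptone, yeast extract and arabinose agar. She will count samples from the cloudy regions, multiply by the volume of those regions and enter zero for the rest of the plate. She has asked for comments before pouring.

The zeros need replacing with measurements. On these plates the clear middle carries roughly 10⁸ CFU/ml, the seams between neighbours carry more, and agar 4 mm outside the visible rim carries roughly 10⁷. My bet is that the outer cells swim out there. Those in the middle are alive, though their growth and movement are suppressed, and they belong in her total.

She should add samples at about 16, 8, 4 and 2 mm from the rim, taken from the outside in with new tips, plus the middle and seams. I would give drop plating the first go. Mix 100 µl of agar with 900 µl of sterile water, vortex for 30 seconds, shake for 10 minutes and repeat the vortexing. Spot three 20 µl drops per dilution, beginning with 10⁻² to 10⁻⁶ overall. After five days, divide colonies per drop by 0.02 ml and by the overall dilution.

With an uninoculated plate as the blank and spiked agar to check recovery, she should multiply each populated region's density by its volume and sum them all.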